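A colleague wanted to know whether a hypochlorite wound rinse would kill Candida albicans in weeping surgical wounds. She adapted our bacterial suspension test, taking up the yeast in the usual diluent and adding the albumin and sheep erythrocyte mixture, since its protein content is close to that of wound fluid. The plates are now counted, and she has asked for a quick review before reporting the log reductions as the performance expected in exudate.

Her counts describe the standard dirty condition, and they may undersell the rinse. Chlorine consumption depends more on what the organic load contains than on its total protein. Erythrocytes may quench far more chlorine than exudate does. Switching to low albumin alone would err the other way, probably because it lacks exudate's readily oxidized protein fragments.

She should repeat the test with the yeast suspended in sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2. One volume of this is held for two minutes with one volume of 3 g/L bovine serum albumin, without red cells, before eight volumes of rinse go in. That leaves 2 g/L peptone and 0.3 g/L albumin. She should neutralize and plate at 1, 5 and 15 minutes, keeping clean and dirty tubes for comparison.

This mixture approximates equally diluted acute exudate, but its support is thin and comes from bacteria. To check it for yeast, she can replace the albumin with pooled, sterile-filtered acute exudate, using cells in ordinary diluent and a rinse strength that kills only partially.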